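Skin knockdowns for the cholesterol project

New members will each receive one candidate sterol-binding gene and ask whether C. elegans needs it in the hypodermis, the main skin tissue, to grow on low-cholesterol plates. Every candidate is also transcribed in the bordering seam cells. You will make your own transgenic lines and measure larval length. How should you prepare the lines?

1. Start with normal worms, because in C. elegans a hypodermal GFP hairpin strongly silences its own tissue without visibly affecting seam scm::GFP.
2. Drive hairpins with hypodermis-specific dpy-7syn1, because unmodified dpy-7 is slightly active in dividing seam cells.
3. Pilot a GFP hairpin against reporters in both tissues, since labs' results on spread diverge.
4. If the seam dims, retest in sid-1 mutants, which block RNA import, to distinguish transport from leakage.
5. Count your candidate's seam transcripts after knockdown, as endogenous sparing remains unproven. If they match non-carriers, measure growth.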